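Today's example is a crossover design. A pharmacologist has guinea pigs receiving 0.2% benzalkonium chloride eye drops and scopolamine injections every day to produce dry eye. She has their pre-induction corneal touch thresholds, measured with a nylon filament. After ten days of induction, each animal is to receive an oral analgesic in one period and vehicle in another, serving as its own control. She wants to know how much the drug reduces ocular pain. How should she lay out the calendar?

Take the baseline at about day 21, start the first period afterward, and continue both inducing agents through every period and washout.

The reason is that these corneas reverse their behavior under constant dosing. Around day 10 they are swollen, sometimes ulcerated, and almost numb, probably from acute injury. By day 21 that damage has mostly subsided, the dryness remains, and they are hypersensitive. On her calendar, an animal could be numb in period one and tender in period two. Whatever it received first would look like the painkiller. Balancing the order cannot rescue a period with no hypersensitivity to relieve.

Before assigning sequences, she should confirm that edema and ulcers have largely cleared, dry eye persists, and animals blink at longer filament lengths than saline controls. She also needs concurrent vehicle comparisons, because sensitivity tends to keep climbing. A shorter threshold counts as relief only if the cornea has not worsened.

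Arrange veterinary checks and humane endpoints in advance. And remember that this timing comes from a single laboratory, so verify it with your own slit lamp and filament.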